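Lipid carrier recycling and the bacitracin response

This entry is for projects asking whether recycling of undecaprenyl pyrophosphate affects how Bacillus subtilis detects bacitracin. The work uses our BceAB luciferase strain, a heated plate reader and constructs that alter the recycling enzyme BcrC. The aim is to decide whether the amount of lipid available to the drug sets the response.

1. Start with a bcrC deletion. An induced extra copy more than halves the peak bacitracin signal, but reduces responses to lipid II binders too, so that loss cannot demonstrate target dependence.
2. Prepare triplicate bacitracin and mersacidin series, with no-drug wells, for exponential mutant and parent cultures. Mersacidin tests specificity because it activates BceAB through lipid II.
3. Include very low bacitracin doses, because deletion reduces the half-maximal dose (EC50) about 100-fold. Other labs' findings are mixed, so confirm the range on a pilot plate.
4. Average luminescence per optical density at 25, 30 and 35 minutes to reduce noise.
5. Normalize to 0–100%, fit variable-slope curves against log dose and compare EC50 values by extra sum-of-squares F test. Retain raw plots, since normalizing erases amplitude differences.
6. Repeat with independently expressed bceAB, because feedback on its production could influence the shift.
7. Record a role for target abundance when the bacitracin EC50 changes and the mersacidin response does not.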